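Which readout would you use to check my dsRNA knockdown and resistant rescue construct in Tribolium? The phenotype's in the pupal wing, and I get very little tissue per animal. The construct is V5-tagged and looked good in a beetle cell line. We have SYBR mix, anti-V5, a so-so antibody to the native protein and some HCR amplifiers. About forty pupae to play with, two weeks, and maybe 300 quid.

I'd use SYBR RT-qPCR on wings from single pupae, with the wing phenotype as the test of rescue. It can separate endogenous from resistant transcript in very little tissue, which your native antibody is unlikely to manage at the protein level.

Order one primer pair specific to the endogenous transcript, ideally in a UTR the construct lacks, and one specific to the construct, with a primer in V5 or the recoded region. Keep the endogenous amplicon outside the dsRNA fragment, because carried-over dsRNA can amplify and hide a good knockdown. Add two references, such as RpS3 and RpS18, and check efficiencies and melt curves on spare material. Primers should cost about £50, leaving enough for extraction reagents, DNase and a small RT kit.

Split the animals into four groups of ten, giving control or target dsRNA, each with and without the construct. Take four per group for RNA at a matched stage, at least three days after injection and ideally before the wings become abnormal, and leave six to score. If they've already pupated, inject as young as possible, and check that's early enough, as many wing phenotypes need last-instar injection.

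Dissect each animal's wings straight into about 200 µl of TRIzol, precipitate with 10 µg of glycogen and resuspend in 10 µl. Treat with DNase and include no-RT controls, since construct DNA will amplify too. Freeze the carcasses as a fallback, because Tribolium RNAi is systemic. You're hoping for endogenous transcript down by roughly 70% or more in both knockdown groups, with construct levels holding steady and wings restored.

If the construct is transcribed but doesn't rescue, run an anti-V5 western on pooled wings, with your cell lysate as the positive control. HCR is only worthwhile if you suspect patchy expression, as new probes could swallow much of the budget.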